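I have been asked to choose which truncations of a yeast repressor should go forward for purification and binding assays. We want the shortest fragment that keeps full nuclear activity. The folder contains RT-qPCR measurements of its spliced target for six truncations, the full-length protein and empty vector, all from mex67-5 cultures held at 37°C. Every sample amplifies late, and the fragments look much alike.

Even the empty vector amplifies late. Export arrest can expose retained mRNA to the nuclear exosome, leaving too little to separate strong fragments from weak ones, so I cannot choose yet.

I will repeat this in mex67-5 rrp6Δ, harvesting once old mRNA has largely cleared but the vector control still has plenty of spliced target. Then I can rank fragments by 1 − S(fragment)/S(vector), with S normalised to SCR1. Experience with this fix is mixed, so first I must see the deletion raise the target and the full-length protein lower it again.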